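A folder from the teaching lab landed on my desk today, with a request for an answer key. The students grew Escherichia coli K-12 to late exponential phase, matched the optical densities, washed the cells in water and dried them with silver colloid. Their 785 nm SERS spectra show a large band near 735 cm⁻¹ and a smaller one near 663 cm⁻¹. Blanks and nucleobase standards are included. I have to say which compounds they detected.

Do I need to allow for pigment? Drying with silver appears to release cell contents, so washed Pseudomonas aeruginosa can give mostly pyocyanin in late exponential phase, yet very little when its broth is blue-green. That requires an organism that makes the compound.

This is E. coli K-12, which makes no pyocyanin, so drying cannot release any. The familiar purine reading stands. I will check the full spectra against the supplied standards and blanks, then enter adenine-related material for 735 cm⁻¹ and guanine-related material for 663 cm⁻¹ in the key.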